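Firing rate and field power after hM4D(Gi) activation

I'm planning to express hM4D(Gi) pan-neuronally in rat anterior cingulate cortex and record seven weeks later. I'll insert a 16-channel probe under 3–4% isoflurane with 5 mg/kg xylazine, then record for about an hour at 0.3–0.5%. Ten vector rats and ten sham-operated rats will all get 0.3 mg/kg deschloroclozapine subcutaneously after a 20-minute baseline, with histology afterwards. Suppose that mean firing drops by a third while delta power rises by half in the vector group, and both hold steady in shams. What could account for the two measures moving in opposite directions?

Firing rate and field power measure different things. The first counts action potentials, whereas the second mainly reflects summed synaptic and other membrane currents, and depends strongly on their synchrony. A population can fire less while producing larger slow potentials if its cells become active and silent together.

Activating hM4D(Gi) opens potassium channels and reduces transmitter release. This weakens the recurrent excitation that sustains continuous cortical activity, favouring alternation between active up states and silent down states. Longer or more frequent down states lower mean firing, while the collective transitions generate delta waves. A 50% rise in power requires only about a 22% rise in amplitude.

Isoflurane deserves consideration because it enhances GABA-A inhibition and itself promotes slow activity, as does xylazine by reducing noradrenergic tone. To produce this result alone, however, anaesthesia would have to deepen selectively in the vector rats after injection. Both groups receive the same regimen, the shams hold steady, and the waning induction drugs should, if anything, lighten sedation. Their stability also argues against an off-target effect of deschloroclozapine. Background sedation could make slow oscillations easier to induce, so the size of the change may differ in awake rats, but the change would still be a response to receptor activation.

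The likeliest explanation is therefore that hM4D(Gi) lowers local excitability and shifts the cingulate network towards more synchronized, sleep-like slow activity, with fewer spikes overall and larger delta waves. The two results are compatible, and neither requires an artefact. This account predicts more or longer silent periods shared across channels and tighter locking of the remaining spikes to delta phase, both of which can be checked in the same recordings.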